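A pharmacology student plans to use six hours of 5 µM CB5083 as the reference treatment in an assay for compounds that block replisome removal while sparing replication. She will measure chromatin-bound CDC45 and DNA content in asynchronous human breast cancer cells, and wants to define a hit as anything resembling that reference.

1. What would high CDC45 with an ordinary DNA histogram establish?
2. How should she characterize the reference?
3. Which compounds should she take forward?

1. Her reference inhibits p97 for hours in unsynchronized cells, which depresses synthesis and markedly delays S phase without reshaping the histogram. The pattern therefore cannot establish that replication is spared.
2. She should label with 10 µM EdU for 20–30 minutes, wash, and then add drug or vehicle. Sampling at zero, six and about eight hours, she should compare gains in (mean DNA − G1 peak)/(G2 peak − G1 peak) among undivided labeled cells.
3. Expecting CB5083 itself to lag, she should select compounds that retain CDC45 in G2 while labeled cells keep pace with vehicle.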